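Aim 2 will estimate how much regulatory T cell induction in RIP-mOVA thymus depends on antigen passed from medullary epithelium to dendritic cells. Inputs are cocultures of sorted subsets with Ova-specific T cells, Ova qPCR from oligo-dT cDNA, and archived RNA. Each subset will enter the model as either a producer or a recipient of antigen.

Producers are usually assigned from promoter specificity, chimeras or ordinary qPCR, none of which locates sense RNA. RIP-OVAhi amplifies only in mature medullary epithelium, whereas RIP-mOVA also amplifies in dendritic and other presenting cells, possibly because cDNA includes antisense transcripts.

We will therefore prime reverse transcription separately with the reverse primer (sense, S) and forward primer (antisense, A), quantify against standards, subtract no-primer background, and tabulate S and S/(S+A). In situ hybridization will provide validation. Recipients must lack sense RNA yet stimulate T cells without added peptide. Unresolved subsets will remain unassigned.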